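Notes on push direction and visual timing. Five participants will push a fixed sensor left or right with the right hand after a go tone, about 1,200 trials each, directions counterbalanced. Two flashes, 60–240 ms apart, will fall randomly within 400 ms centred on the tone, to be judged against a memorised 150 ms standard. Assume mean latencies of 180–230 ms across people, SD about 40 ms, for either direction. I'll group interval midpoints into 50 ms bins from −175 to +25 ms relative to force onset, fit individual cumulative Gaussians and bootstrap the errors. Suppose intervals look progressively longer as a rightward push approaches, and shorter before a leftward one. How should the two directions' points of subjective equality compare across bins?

The point of subjective equality (PSE) is the physical flash separation judged longer than the standard on half the trials. If an interval looks expanded, less physical time is needed to match the remembered 150 ms, so the PSE falls. If it looks compressed, more is needed and the PSE rises. For illustration, a 10% expansion gives a PSE of about 136 ms, and a 10% compression about 167 ms.

Could variable reaction times mix different stages of preparation within a bin? Each trial is aligned to its own force onset, so a midpoint at −75 ms is 75 ms before the push whether the response was fast or slow. Preparation may be somewhat more drawn out on slow trials, but with an SD of 40 ms and individual means spanning 50 ms, any remaining blur is roughly one bin wide at most. That could soften a trend extending over 200 ms. Both directions share the same latencies, however, so it would not create or reverse opposing trends. The planned bins can stay.

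The four bins are centred on −150, −100, −50 and 0 ms. With about 600 trials per direction, each person should contribute very roughly 75 trials per direction to each early bin, and fewer near onset, where the bootstrap intervals will be wider. I'll calculate leftward minus rightward PSE within each person and bin, which also cancels any common bias in the remembered standard.

The two PSEs should be closest in the earliest bin, near 150 ms if there is little baseline bias, and then diverge. The rightward PSE should fall progressively while the leftward PSE rises, with leftward exceeding rightward by the most around force onset.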